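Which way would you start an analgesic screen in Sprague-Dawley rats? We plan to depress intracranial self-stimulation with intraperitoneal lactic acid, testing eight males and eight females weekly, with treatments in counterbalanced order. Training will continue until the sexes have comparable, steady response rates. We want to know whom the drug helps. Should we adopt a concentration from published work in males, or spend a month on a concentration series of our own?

Best answer: Practice effects are the usual worry with weekly testing, but your counterbalancing spreads those across treatments.

What matters more is that you would be borrowing a challenge from one group and applying it to another. Groups that perform alike when undisturbed can differ greatly in how much disturbance they tolerate. A treatment then faces a harder task in the more sensitive group, whose members may also still be impaired at the next test.

If your females are more sensitive, a modest analgesic could look male-specific, and their later sessions could be unusable. That can happen in young Fischer 344 rats, where females can need only 1.8% acid at 1 ml/kg to lower maximal response rate as much as 5.4% does in males. On thin evidence, one 5.4% injection can nearly abolish female responding, without full recovery two weeks later. The cause is unknown and labs' results are mixed, so for your strain this is a suspicion to check.

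Spend the month, and run the series separately in a few rats of each sex. Start low and step upward, stopping when maximal rate is clearly but only partly reduced. Choose concentrations that give similar reductions in both sexes, without assuming a threefold ratio. Before every retest, confirm that each rat has regained its original baseline.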